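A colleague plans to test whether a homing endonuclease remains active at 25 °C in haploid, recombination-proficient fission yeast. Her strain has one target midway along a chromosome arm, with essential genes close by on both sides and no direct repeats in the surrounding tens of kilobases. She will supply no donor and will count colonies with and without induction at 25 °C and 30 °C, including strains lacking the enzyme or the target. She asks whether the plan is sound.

The plan is sound. Colony counts can miss cutting when a cell is able to discard the broken region, as happens beside gal1, near a dispensable chromosome end. Survivors there lose about 20 kb inward and join one repeat to another. Her target is internal and closely bounded by essential genes. Losing the arm or deleting a long stretch would be fatal, and there are no flanking direct repeats to anneal. That kind of rescue cannot give her a viable chromosome, so she needs neither a distal marker nor a different site.

She should plate equal cell numbers and, at each temperature, divide induced colonies by uninduced colonies. The cooler plates need longer incubation so that slow growth is not counted as death. Her two control strains will show whether the inducer or the protein is harmful by itself. Some colonies will remain even with an active enzyme, because cells can escape through other repair.

She should proceed as written and conclude that the enzyme works at 25 °C if counts there drop sharply only when enzyme and target are both present.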